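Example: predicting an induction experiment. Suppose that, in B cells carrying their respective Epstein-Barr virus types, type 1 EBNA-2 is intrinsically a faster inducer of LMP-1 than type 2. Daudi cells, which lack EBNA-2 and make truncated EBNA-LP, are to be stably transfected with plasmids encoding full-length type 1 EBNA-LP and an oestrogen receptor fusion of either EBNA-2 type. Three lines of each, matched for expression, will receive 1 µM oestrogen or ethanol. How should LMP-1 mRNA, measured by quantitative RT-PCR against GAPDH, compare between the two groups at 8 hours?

Both groups receive type 1 EBNA-LP, so only type 2 EBNA-2 is working with a partner from the other virus type. Since EBNA-LP boosts EBNA-2 activation of LMP-1, a failure to cooperate could make type 2 look artificially weak.

That would require the cooperation to be type-specific. However, coactivation depends mainly on the W repeat domains of EBNA-LP, which are well conserved between the types, and type 1 EBNA-LP can be expected to support either EBNA-2. Moreover, the premise is that type 1 is already faster when each protein is in its own viral background. A mismatch is therefore not needed to produce the difference, and any slight penalty would not reverse it. Supplying the same EBNA-LP simply holds the cofactor constant.

At 8 hours after oestrogen, LMP-1 mRNA relative to GAPDH should be higher in the three type 1 lines than in the three type 2 lines, with ethanol controls remaining near baseline. The premise does not specify the size of the gap, which may narrow later as type 2 catches up.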